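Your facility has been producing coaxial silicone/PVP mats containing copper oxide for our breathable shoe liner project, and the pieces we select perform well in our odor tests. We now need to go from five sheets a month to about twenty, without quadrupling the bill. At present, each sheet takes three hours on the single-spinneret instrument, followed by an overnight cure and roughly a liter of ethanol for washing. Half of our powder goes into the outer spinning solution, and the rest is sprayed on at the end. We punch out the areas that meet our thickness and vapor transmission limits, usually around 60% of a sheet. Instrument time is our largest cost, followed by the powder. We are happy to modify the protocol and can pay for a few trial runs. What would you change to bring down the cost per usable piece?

I'd first stop putting copper oxide in the outer solution. Ethanol dissolves that PVP layer, probably taking much of its powder along, and particle-free solutions usually spin more steadily. Particles touching uncured silicone may also let fibers fuse during washing. That's unproven for copper oxide, so inspect rejected areas for film under a microscope. Check the spent wash for copper, then run three trials:

1. Spin without powder, cure, wash, and spray only your current spray dose, halving powder use. If it sheds, add a little dilute silicone binder.
2. Collect on a rotating drum with a traversing spinneret. Reaching 85% yield would give twenty sheets' worth of pieces from about fourteen.
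3. Add a second, separately fed coaxial spinneret. Together, these changes could mean about 21 instrument hours monthly, against today's 15. If the jets interfere, try one spinneret with both flows 25% higher.

Cure in batches and reuse final rinses as first washes. Before switching, recheck vapor transmission and odor performance after rubbing and sweat exposure.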